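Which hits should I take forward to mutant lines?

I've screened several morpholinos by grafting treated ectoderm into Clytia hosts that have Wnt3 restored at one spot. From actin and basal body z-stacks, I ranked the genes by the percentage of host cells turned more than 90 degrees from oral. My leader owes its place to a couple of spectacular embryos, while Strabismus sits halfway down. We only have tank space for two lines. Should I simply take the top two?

That ranking could spend your tanks on whichever genes happened to get the worst surgery. A badly incorporated graft can become an aboral pole by itself, turning far more cells than a real knockdown does. Occasional spectacular embryos are just what you would expect from that.

Rebuild the ranking as follows.

1. Open only the actin channel, in 3D, using embryos that weren't squashed. Mark grafts that stick out, form rosettes or have a smooth collar of stretched cells compared with untouched ectoderm.
2. Tabulate those separately for every morpholino, including the control. Consistently poor healing might itself be a phenotype.
3. Rank the flush, unmarked grafts against matched controls, counting each embryo once and scoring oral, lateral and aboral neighbours separately. Strabismus should give reversal on the aboral side alone. Healing failures also reverse that side, but turn the flanks outwards too.
4. Retest apparent negatives whose grafts landed beside the Wnt3 spot, which can hide reversal.

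These signatures aren't extensively tested, and a new gene could make a real pole. Before committing, inject each finalist with tracer into one blastomere at about the 16-cell stage and see whether its effect survives in flat tissue.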